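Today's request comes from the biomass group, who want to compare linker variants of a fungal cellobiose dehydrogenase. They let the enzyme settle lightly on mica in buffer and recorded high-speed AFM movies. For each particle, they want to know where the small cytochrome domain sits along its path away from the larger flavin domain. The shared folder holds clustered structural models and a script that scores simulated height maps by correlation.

That script assumes one pose per frame, but a lightly adsorbed enzyme moves between scan lines. With every pixel weighted equally, the jagged border can outvote the cytochrome domain. Knowing the tip and limiting tilt won't cure that. I need simulations in which each line gets its own random pose offset, generously sized, since underestimating the motion is the costly mistake. On these I'll train a network to name the conformation and recover the clean image, testing on held-out trajectories. Orientation comes last, from fitting just the named conformation to the cleaned frame.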